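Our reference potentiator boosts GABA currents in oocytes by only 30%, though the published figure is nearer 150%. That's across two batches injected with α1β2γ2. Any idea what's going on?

My best bet is poor γ2 incorporation, assuming your reference acts at the benzodiazepine site. Receptors made of α1β2 alone give good GABA currents but barely respond to these drugs, diluting the potentiation.

1. Check for missing γ2 by applying 10 µM zinc with GABA. It strongly blocks αβ receptors while largely sparing αβγ. If you see substantial block, check the γ2 cRNA on a gel and reinject at 1:1:5 or 1:1:10, recording after two to four days.
2. Your GABA concentration may be too high. Potentiation shrinks steeply as you climb the curve, and αβ receptors are more GABA sensitive, which compounds the problem. Measure each oocyte's maximum with 1 mM GABA, wash thoroughly, and test at EC5 to EC10, or whatever the paper used.
3. Too little compound may be reaching the cell. Make fresh stock, use glass reservoirs and PTFE tubing, and preapply for 30 to 60 seconds.

You can separate these in one session by measuring the maximum, testing zinc, then comparing your reference with fresh 1 µM diazepam, which should at least double an EC10 response. If only diazepam works, suspect your reference stock. If zinc block persists after reinjection, remake the γ2 cRNA or try concatenated subunits.

Also check the paper's definition, since 150% of control is only a 50% increase.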